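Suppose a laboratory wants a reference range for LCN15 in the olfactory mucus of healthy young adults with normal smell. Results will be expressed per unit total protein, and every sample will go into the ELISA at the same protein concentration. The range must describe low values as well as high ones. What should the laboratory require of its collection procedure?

Let collected mucus contain LCN15 at concentration L and total protein at P. Diluting it d-fold gives (L/d)/(P/d) = L/P, so dilution cancels. At 2.5 µg/mL protein, the assay sees 2.5 × L/P µg/mL of LCN15. A cleft sponge's concentrated fluid therefore earns nothing, because only the ratio counts.

In these adults, head-down lavage makes that ratio roughly tenfold larger, while sponge samples can slip under the lowest standard and truncate the range. Build the range on lavage: put 1 mL of 37 °C saline into one nostril, wait 1 minute with knees bent and forehead on the floor, and collect on standing.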